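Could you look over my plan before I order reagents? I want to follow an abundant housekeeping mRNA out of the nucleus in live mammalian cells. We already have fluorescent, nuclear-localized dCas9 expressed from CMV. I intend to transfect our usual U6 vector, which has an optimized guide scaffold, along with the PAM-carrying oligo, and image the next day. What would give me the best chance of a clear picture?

First, build three to six complete guide cassettes into that vector, giving every copy a U6 promoter, your spacer, the scaffold and a terminator. Even with an optimized scaffold, one copy can leave most CMV-expressed dCas9 unloaded and your transcript invisible.

Next, if possible, turn dCas9 down with an inducible promoter, since spare protein seeps into the cytoplasm and obscures the signal.

Some setups manage with one cassette, so run yours beside the larger versions, keeping the oligo throughout. If nucleoli still glow, suspect insufficient guide before blaming the spacer.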